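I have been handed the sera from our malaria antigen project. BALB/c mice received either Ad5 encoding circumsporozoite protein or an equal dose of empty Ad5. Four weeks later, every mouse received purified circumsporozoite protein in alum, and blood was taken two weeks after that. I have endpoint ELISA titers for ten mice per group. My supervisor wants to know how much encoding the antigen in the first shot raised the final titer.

The main job is to compare the two groups directly, taking the primed mice's mean log10 titer minus that of the empty-vector mice. Ten raised to that difference gives me the fold increase.

Is there any reason to distrust that control? There would be if the second shot were also Ad5. Mice that have already seen the vector usually respond poorly to an antigen it later encodes, so the control sinks and the prime looks too good. I would then need buffer-first mice as my main reference. Reports differ on the size and even the direction of that effect, so in any repeat-Ad5 study I should check it by comparing empty-vector-first with buffer-first animals.

But our second shot was protein in alum. It needs no adenovirus to deliver it, so immunity to Ad5 has nothing to block. The empty vector matches the groups for adenovirus exposure and leaves the insert as the only difference, which is exactly what I was asked about.

I will confirm that the titers fall within the dilution series, run a two-sided Welch test on the logs, and report the fold increase with its 95% confidence interval.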